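A probe that touches a working system can change the work it is meant to report. Thioflavin T, for example, lights up protein aggregates. Yet when it is present at customary concentrations while dilute p53 protein assembles, fewer aggregates form, possibly because it binds the assembling molecules. The images faithfully record a reaction that the dye has altered.

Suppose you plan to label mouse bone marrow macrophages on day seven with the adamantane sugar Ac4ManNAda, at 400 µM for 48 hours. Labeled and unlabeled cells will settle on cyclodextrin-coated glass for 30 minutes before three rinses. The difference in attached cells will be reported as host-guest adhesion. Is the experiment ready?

Again, a probe has prolonged contact with the thing being tested and could alter its behavior.

| Part | Aggregation | Adhesion |
|---|---|---|
| Probe | Thioflavin T | Adamantane sugar |
| Working system | Assembling protein | Living macrophage |
| Error | Aggregation underestimated | Recognition possibly overestimated |

The analogy cannot supply that last direction, which comes from the RAW 264.7 macrophage line. There, labeling alone increases adhesion and CD11b, and lifts CD86 and F-actin about as much as bacterial lipopolysaccharide does, without inducing nitric oxide. Free adamantanes partly mimic this and the parent sugar ManNAc does not, so the tag is the likely activator.

In primary cells this is a suspicion to test first. Omit cyclodextrin and compare those markers after vehicle, full reagent, tag alone (amantadine, up to 800 µM) and sugar alone (fivefold ManNAc and dose-matched Ac4ManNAc). Then measure recognition by dividing one labeled batch among plain, coated and amantadine-preblocked coated glass. Estimate activation separately, from labeled versus unlabeled cells on plain glass.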